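A weak signal from versican's G1 end, after this protein is enriched from diseased aorta, might suggest that the tissue holds little of it. However, the enrichment selects for charged sugar chains. Cleaved G1 fragments lack them and leave the column in an earlier fraction.

Similarly, the protein vimentin seems to assemble poorly with zinc under an electron microscope, although light microscopy shows large bundles. These probably fail to stick to the sample grid, or wash off. In both cases, preparation appears to decide which forms get measured.

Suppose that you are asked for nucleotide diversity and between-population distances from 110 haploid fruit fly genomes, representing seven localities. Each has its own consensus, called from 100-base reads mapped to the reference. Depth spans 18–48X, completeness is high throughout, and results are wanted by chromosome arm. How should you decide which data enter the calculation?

Any admission rule is also a preparation step, and skews the result if passing depends on the property under study. Shallow genomes look too much like the reference, which tempts people to keep only universally called sites. But variable sites, like the fragments and bundles, are the likeliest to go missing, so diversity reads low. Unlike a column fraction, failed calls cannot simply be collected and measured.

Strict completeness conceals depth bias by sacrificing most variation and retaining reference-like sequence. Select genomes instead:

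1. Mask poor calls separately in each genome.
2. Plot distance to the reference against depth, and find your own plateau, possibly around 25X.
3. For genomes on the plateau, divide pairwise differences by all sites called in both.
4. Average within and between populations, by arm.
5. Reserve shallower genomes for depth-matched comparisons.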